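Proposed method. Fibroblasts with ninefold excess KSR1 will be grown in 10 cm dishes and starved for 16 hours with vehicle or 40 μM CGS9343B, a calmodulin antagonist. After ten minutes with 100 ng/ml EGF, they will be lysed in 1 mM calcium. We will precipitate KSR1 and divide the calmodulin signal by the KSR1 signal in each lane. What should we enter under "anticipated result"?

Reviewer's comments. Uneven recovery on the beads is the obvious objection, but dividing by KSR1 takes care of it.

The prediction depends instead on the fact that your reference sample is itself being perturbed. When a perturbation empties a binding site, the reference drops, and anything that obstructs the emptying comes out above it.

Your reference is the EGF-treated vehicle dish, which will have lost nearly all its complex. If you predict a weaker band with antagonist, a correct blot will look like swapped tubes.

Enter "more complex with drug than with vehicle". CGS9343B has no effect on resting binding in this line, but stops the rapid release that EGF causes, and the difference is still there after immunoprecipitation. To demonstrate this, amend the method as follows.

1. Document the response to EGF alone at 0, 1, 5 and 10 minutes.
2. Add unstimulated vehicle and drug dishes, and perform at least three independent experiments.
3. Scale resting vehicle to 1. Anticipate about 0 for stimulated vehicle and about 1 for both drug samples.
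4. Check viability and EGF receptor activation, since cells that never received the signal would also keep their complex.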